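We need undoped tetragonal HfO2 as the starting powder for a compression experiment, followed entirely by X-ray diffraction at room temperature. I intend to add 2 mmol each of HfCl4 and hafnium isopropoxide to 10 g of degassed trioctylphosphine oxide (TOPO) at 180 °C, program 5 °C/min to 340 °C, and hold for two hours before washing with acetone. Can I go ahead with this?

People often worry that an electron beam will turn these particles monoclinic, but your measurements use only X-rays.

My concern is the half hour in which a complete reaction mixture is getting hotter. In any such procedure, the decisive step may happen at the first temperature that permits it. Capping the final temperature then offers no control over a structure that has already been chosen.

For your precursors, that step is probably nucleation between 200 and 340 °C, where crystals grow preferentially in one direction. The explanation is inferred, but the outcome is reproducible: your program makes monoclinic rods. You would arrive at the compression experiment without the phase whose response you want to measure.

Change the point of addition. The tetragonal form is obtained by dropping the premixed solids into TOPO that has already reached 340–390 °C. Weigh 0.64 g of HfCl4 and 0.95 g of the isopropoxide's isopropanol adduct in the glovebox, mix them, and seal them in a vessel that fits your flask. Once the solvent is at temperature, tip in the whole charge against an argon counterflow with vigorous stirring. Vapours can evolve fast and are flammable and corrosive, so use a shield and vent into the hood. Expect dots about 4 nm long at 340 °C, or slightly smaller ones, still tetragonal, at 390 °C. Keep two hours as your initial hold, and record a diffraction pattern before loading the pressure cell.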